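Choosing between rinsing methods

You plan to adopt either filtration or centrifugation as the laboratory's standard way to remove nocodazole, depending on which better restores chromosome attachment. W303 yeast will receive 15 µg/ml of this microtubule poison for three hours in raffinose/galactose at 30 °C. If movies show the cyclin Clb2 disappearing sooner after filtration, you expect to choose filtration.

**Problem.** Earlier cyclin loss need not mean earlier attachment. After this arrest and washout, over half of W303 cells that finish degrading Clb2 start with the checkpoint protein Mad2 still in foci, the usual signature of unattached chromosomes. Whether washing itself contributes is unsettled.

**Action.** Film Mad2-GFP and Clb2-mCherry together from G1 for both methods, with drug-free controls. Score foci against each cell's G1 baseline when its sustained Clb2 decline begins. Where foci persist, follow a marked chromosome. Choose the rinse that gives more cells clearing Mad2 first and segregating correctly.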